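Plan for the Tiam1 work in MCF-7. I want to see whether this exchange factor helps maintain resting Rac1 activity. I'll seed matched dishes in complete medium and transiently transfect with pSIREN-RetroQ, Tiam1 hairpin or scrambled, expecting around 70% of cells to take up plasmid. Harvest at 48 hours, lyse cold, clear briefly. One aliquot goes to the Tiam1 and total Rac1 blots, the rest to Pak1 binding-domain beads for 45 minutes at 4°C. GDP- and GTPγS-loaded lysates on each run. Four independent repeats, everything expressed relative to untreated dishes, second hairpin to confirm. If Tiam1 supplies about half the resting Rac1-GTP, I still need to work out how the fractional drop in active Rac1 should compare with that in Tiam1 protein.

The fractional drop in Rac1-GTP should be about half that in Tiam1 protein, assuming Tiam1's contribution scales with its abundance. Roughly, 80% knockdown in 70% of cells gives a 56% fall in Tiam1 and a 28% fall in active Rac1, normalised to total Rac1. Both come from the same lysate, so untransfected cells dilute them equally and the ratio holds.

Could transfection or hairpin expression alone lower either signal? The scrambled dishes share both, so any such shift will show against untreated and drop out of the hairpin-versus-scrambled comparison. The second hairpin covers sequence-specific effects. Proceed as planned, expecting Tiam1 near 45% and Rac1-GTP near 70% of scrambled.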